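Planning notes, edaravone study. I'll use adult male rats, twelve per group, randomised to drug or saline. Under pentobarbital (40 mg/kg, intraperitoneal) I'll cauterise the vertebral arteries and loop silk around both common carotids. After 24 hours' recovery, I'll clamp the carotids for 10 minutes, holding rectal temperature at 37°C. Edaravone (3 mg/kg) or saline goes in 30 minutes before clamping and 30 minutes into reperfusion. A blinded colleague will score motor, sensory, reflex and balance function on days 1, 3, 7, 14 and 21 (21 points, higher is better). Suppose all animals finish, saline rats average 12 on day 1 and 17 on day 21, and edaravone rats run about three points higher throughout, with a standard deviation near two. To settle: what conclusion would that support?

Four-vessel occlusion works in two stages. Cauterising the vertebral arteries leaves the brain adequately supplied through the carotids, and severe forebrain ischemia begins only when those are clamped the next day. Edaravone, a free-radical scavenger, is given to cover both occlusion and early reperfusion.

With no sham group, could anaesthesia and neck surgery account for the low scores? Pentobarbital wears off within hours, and the first assessment comes about 48 hours after that operation. Soreness might cost a little on day 1, but is a poor explanation for a four-point deficit three weeks later. More importantly, both randomised groups undergo identical surgery, so its effect is shared. To create the gap, edaravone would have to be relieving a purely surgical deficit worth three points through day 21, which is implausible. The comparison stands.

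With twelve rats per group and a standard deviation near two, the standard error of the difference is about 0.8. A three-point advantage therefore has a rough 95% confidence interval of 1.3 to 4.7 at a given visit. I'll analyse the series with a repeated-measures model, treating the rat as the unit.

The result would support the conclusion that edaravone, given before and shortly after transient global ischemia, improves neurological function in these rats for at least three weeks. Both groups recover about five points, with treated animals starting less impaired and keeping their advantage, at roughly 15 versus 12 on day 1 and 20 versus 17 on day 21.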